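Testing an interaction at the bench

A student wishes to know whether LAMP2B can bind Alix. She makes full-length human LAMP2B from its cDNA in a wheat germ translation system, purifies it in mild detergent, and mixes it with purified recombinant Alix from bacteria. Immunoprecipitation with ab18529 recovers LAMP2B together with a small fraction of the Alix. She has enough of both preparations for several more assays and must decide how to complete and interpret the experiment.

The controls that a pulldown needs depend on what is in the tube. In human cell lysates, ab18529 can precipitate substantial LAMP2A alongside its intended target. Since LAMP2A associates with Alix and CD63, weak recovery of either protein from such lysates calls for a LAMP2A blot and, if capture is mixed, a selective knockout.

In this experiment, the only LAMP2 comes from a LAMP2B cDNA. Neither wheat germ nor bacteria supply LAMP2A, so there is none for the antibody to capture. The student should proceed with a conventional binding assay.

1. Check both preparations on a stained gel, and centrifuge them just before use to remove aggregates.
2. Combine a fixed amount of LAMP2B with several concentrations of Alix, holding volume, salt and detergent constant. Keep a sample of each mixture as input.
3. Prepare matching mixtures without LAMP2B to measure how much Alix sticks to the antibody or beads. Prepare complete mixtures for a control IgG as well.
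4. Allow binding, add the appropriate antibody, and collect the complexes on protein A beads.
5. Wash all samples briefly and identically, elute them, and blot for both proteins within the linear range of detection.
6. Subtract the Alix signal obtained without LAMP2B at each concentration, confirm that bait recovery is even, and repeat with fresh preparations.

Reproducible Alix recovery that requires LAMP2B and exceeds the IgG background can be attributed to LAMP2B, even when the band is weak. Because the components are purified, it supports direct binding under these conditions. The usual limits of reconstitution apply: the protein lacks its normal glycosylation and membrane surroundings, so whether the two associate in living cells remains a separate question.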